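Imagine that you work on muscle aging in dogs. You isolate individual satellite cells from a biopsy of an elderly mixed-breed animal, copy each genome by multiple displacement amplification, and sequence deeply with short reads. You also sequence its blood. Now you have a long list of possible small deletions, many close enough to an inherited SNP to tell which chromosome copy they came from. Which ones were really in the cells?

You might reject anything with a normal-looking read on the affected copy. Expect that to cost nearly a third of real deletions, because misplaced or wrongly clipped reads can look normal. Allow one, while allowing no deletion reads on the other copy.

Then pay for that generosity cell by cell. At each support count, divide the number of candidates by the number of positions with that phaseable depth. Fit a constant, representing truth, plus a decaying exponential, representing error. Take the lowest cutoff at which fitted errors make up under a tenth of the summed rate you retain.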